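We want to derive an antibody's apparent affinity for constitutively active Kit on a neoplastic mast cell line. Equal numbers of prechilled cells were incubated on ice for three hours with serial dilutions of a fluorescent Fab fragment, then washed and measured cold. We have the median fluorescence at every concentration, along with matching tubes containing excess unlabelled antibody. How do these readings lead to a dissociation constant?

Each reading is the sum of background and fluorescence from Fab bound to surface Kit. The specific part therefore depends on the number of surface receptors, R, and the fraction occupied.

First, decide whether R is constant. Its rate of change is delivery − (kc + kr) × R, where kc and kr describe clathrin and raft uptake. At 37 °C, mutant Kit is continually internalised. Suppressing kc alone appears to raise kr, sending the receptor to degradation within about three hours. Warm retention therefore calls for 50 µM Pitstop 2 with 1 µg/mL filipin. That treatment has a mixed record across laboratories and needs checking by surface staining and a blot for mature Kit.

These cells stayed on ice, where both uptake routes and delivery effectively stop. R is constant without drugs, and the standard derivation applies.

1. Let L be the free Fab concentration and B the number of occupied receptors. Binding proceeds at kon × L × (R − B), and dissociation proceeds at koff × B.
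2. Set the two rates equal at equilibrium and define Kd = koff/kon. Rearranging gives B = R × L/(Kd + L).
3. Subtract each competition tube's reading from its partner's to obtain the specific fluorescence, F.
4. Because F is proportional to B, write F = Fmax × L/(Kd + L).
5. Fit Fmax and Kd by nonlinear regression. Use the added concentration for L, provided that binding consumes only a small fraction of the Fab.
6. Check that the dilutions span Kd and approach saturation. Confirm that a longer cold incubation does not raise the lowest readings, and keep washes brief to limit dissociation.

The concentration giving half of Fmax is the apparent dissociation constant. Report it with the incubation temperature, since affinity can differ in the warm.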